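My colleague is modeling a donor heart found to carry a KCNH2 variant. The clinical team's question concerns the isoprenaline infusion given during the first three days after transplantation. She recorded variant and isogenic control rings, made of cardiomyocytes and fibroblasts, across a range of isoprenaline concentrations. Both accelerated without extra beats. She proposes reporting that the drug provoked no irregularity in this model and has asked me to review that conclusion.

These recordings arise from a dissolved drug acting directly on the muscle's beta receptors. They can mislead when the drug stands in for sympathetic nerves, which a KCNH2 variant may make hyperactive. A newly transplanted heart, however, is cut off from its sympathetic supply, and the exposure in question is isoprenaline itself. Her preparation therefore fits the question.

She should go ahead, reporting rate and interbeat variability against baseline for each concentration and genotype. Her conclusion stands for these rings and doses, although it cannot establish clinical safety.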